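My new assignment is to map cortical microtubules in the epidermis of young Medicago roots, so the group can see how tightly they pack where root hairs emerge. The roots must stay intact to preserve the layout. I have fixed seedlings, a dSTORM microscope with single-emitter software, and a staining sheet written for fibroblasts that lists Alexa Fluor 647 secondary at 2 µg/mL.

That sheet assumes a thin cell in TIRF. Behind a plant wall I must illuminate deeper, so excess dye will add haze, and crowded bundles will give colliding blinks. At 2 µg/mL I might recover no filaments at all.

My main job is therefore to bring the secondary far down. After light wall digestion and borohydride treatment, I will hold the primary near 1 µg/mL and try secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL, imaging just below the critical angle.

I will rank the slides by σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), where s is the spot's standard deviation, a is pixel size, N is photons per blink, and b is background noise in photons per pixel. The lowest σ wins, provided the filaments stay unbroken. Dotted tracks would suggest overdilution or damage.

My first guess is 0.04-0.1 µg/mL. However, that is an Arabidopsis figure, and experience differs among labs, so I need to verify it in Medicago before using up the seedlings.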